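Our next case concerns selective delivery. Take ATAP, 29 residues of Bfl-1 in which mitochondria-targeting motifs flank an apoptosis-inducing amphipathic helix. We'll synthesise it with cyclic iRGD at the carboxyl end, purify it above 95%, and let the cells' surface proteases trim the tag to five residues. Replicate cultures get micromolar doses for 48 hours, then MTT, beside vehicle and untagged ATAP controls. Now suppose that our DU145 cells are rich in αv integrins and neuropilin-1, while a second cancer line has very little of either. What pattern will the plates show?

Let's follow the peptide in from the medium. The cyclic RGD binds αv integrins, a surface protease cuts after the lysine, and the exposed CRGDK end binds neuropilin-1, triggering uptake. Orientation matters here. Because we put iRGD at the carboxyl end, ATAP stays attached to the fragment that neuropilin-1 recognises. Once in the cytosol, ATAP can reach mitochondria, permeabilise them and start apoptosis.

Could those five leftover residues spoil the killing? They sit beside a targeting motif, so we should ask. But this kind of mitochondrial targeting depends on basic residues flanking a membrane-inserting helix, and it generally tolerates a short polar extension. CRGDK adds about one positive side-chain charge overall and leaves both the helix and its flanks intact. To erase the pattern, it would have to cancel most of the gain from receptor-driven entry. A modest change in potency is much more plausible.

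Could an amphipathic peptide instead kill both lines by damaging their plasma membranes? At high enough concentrations it might, and that would narrow our selective window. But ATAP's targeting motifs are not efficient cell-entry signals, its preferred membrane is mitochondrial, and our untagged control will show where nonspecific toxicity begins.

So we expect the tagged peptide to give a dose-dependent fall in MTT signal in DU145, with pale wells at the effective micromolar doses after 48 hours. The receptor-poor line should stay much more purple, close to vehicle, with perhaps some loss at the highest doses. Untagged ATAP should do little to either line because it enters poorly. That pattern supports selective, receptor-mediated delivery, although MTT itself reports the loss of metabolically active cells, and we would need a caspase or annexin V readout to call the deaths apoptotic.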